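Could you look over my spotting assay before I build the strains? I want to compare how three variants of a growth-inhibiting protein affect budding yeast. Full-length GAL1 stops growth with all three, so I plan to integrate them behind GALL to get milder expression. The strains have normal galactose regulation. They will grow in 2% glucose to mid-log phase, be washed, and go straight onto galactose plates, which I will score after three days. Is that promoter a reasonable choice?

Yes, use GALL. Its weakness would be a poor reason to choose it if your cells had to wait in raffinose with the gene off. There, repression rests on Gal80, and GALL leaks more than full-length GAL1, probably because it has lost one of a pair of adjacent Gal4 sites. Your cells stay in glucose until plating, so Mig1 adds repression throughout the waiting period. You also want low induced output, which is what GALL provides.

Carry out the assay in the usual way.

1. Integrate each variant at the same locus, select on glucose, and verify that there is a single copy. Make an empty-cassette control as well.
2. Take a few independent transformants of each construct and grow them in 2% glucose. Harvest in mid-log phase as planned, while glucose is still plentiful.
3. Wash the cells in sterile water, adjust all suspensions to the same density, and prepare tenfold serial dilutions.
4. Spot equal volumes onto galactose plates and matching glucose plates. Put the empty-cassette strain on every plate.
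5. Incubate the plates together and photograph them daily through day three. Cells coming from glucose take time to induce, but that lag is acceptable for an endpoint measured in days.
6. Confirm comparable growth on glucose, then rank the variants by their growth on galactose relative to the control on the same plate.
7. Compare protein levels in galactose by immunoblot before attributing a growth difference to the activity of a variant.

GALL gives only a few percent of induced GAL1 output, and its expression fluctuates and can fall after the initial peak. If a variant has no effect, the immunoblot will help you judge whether enough protein was present. Nothing in your growth schedule calls for a different promoter or a preliminary comparison of promoters.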